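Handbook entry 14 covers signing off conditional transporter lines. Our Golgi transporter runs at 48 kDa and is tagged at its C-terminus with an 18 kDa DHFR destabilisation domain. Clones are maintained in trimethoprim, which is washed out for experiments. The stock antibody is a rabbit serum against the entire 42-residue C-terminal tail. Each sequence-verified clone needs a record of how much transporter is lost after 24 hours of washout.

1. Obtain an antibody against an internal loop. Tail sera can lose all binding after fusion, even on denaturing blots, possibly because they need the free carboxyl end. How often this happens is unknown.
2. Load parental and tagged cells, each with and without trimethoprim, on duplicate blots. Probe one with each antibody to separate the effects of tagging and washout.
3. **Require a band near 66 kDa in tagged cells kept in trimethoprim.** Without it, an empty washout lane means nothing.
4. Quantify with either antibody if both show that band. If only the loop antibody does, reserve the serum for detecting untagged transporter. If neither does, record "expression unconfirmed".
5. Dilute stabilised tagged lysate to set the linear range and detection limit, because parental lysate contains no fusion.
6. Calculate 1 − (washout signal / trimethoprim signal) after normalising for loading. A correctly inserted domain may still fail to regulate the protein.
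7. Inspect smaller bands, because cleavage can detach the degron. Those shifted from their parental positions retain the tagged end.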